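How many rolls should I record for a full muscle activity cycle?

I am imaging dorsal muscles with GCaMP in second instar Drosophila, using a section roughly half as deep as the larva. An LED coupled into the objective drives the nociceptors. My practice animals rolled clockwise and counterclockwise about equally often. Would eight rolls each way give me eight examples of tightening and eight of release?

Probably not. Expect around thirteen contracting views and three relaxing ones. Rotation direction does not tell you which phase faces the lens. Larvae roll toward the side receiving nociceptive input, and light through the objective usually leaves you watching muscles shorten into the C-bend in either direction.

For eight relaxing views, budget about fifty rolls. Alternatively, drive the downstream Goro command neurons, which can produce both views, and keep your current line for recruitment timing.

Record at about 60 frames per second and tally direction and visible phase in separate columns before excluding anything. Align each view separately by (t − t0)/T, with t0 at the centering of a middle segment's ventral midline and T the time to its return. Measure onsets only in contracting views, requiring both brightening and shortening. Losing sight of a muscle inside the bend does not establish release.

The ratio may differ on your rig, so score those practice movies first. Lighting from the opposite side might reverse the bias, but that is untested, and the imaging laser could dominate activation.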